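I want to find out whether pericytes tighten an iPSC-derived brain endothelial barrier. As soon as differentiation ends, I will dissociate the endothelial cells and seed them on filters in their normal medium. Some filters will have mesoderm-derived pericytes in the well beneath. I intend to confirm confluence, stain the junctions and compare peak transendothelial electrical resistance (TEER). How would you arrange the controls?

The usual control is an untreated monoculture that looks intact, but appearance misses a large deficit. Fresh cells seeded without ROCK inhibitor cover the filter and stain normally while losing roughly half their peak TEER. Pericytes bring the peak back, which looks like a doubling. Against cells seeded with the inhibitor, they give no detectable increase.

Seed every group on collagen IV/fibronectin with 10 µM of the ROCK inhibitor Y-27632, even though the cells have never been frozen. Withdraw it at 24 hours, then place the co-culture inserts above pericytes, allowing one for every five endothelial cells. Use endothelial medium throughout and take daily readings for seven days, over which the treated control should stay high.

To see how much depends on seeding, add monocultures and co-cultures from the same pool without the drug. If, as seems likely, pericytes mend the stress of replating, a gain confined to that pair represents recovery. Report such a gain as plating-dependent, and credit pericytes with extra tightening only when they beat the treated monoculture.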